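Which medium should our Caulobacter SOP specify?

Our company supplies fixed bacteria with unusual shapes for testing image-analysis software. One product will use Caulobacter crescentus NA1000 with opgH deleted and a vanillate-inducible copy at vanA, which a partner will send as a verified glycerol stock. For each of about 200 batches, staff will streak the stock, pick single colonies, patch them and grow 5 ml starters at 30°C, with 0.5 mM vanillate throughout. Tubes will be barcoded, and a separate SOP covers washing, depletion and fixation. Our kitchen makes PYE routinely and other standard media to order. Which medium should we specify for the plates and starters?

It helps to start with what these plates and starters are for. They should keep the cells healthy and genetically unchanged, so that the unusual shapes appear only during depletion. OpgH makes glucans in the periplasm, the space between the two membranes, and losing it seriously disturbs the Caulobacter envelope. Any condition that leaves cells short of it would favour suppressors, which are mutants that cope without it and may no longer change shape properly.

These glucans are associated with coping in dilute surroundings, and PYE is a dilute medium, so you might wonder whether a saltier defined medium such as M2G would be safer. Here, though, vanillate is present at every step. The cells are making OpgH, so there should be little advantage for a suppressor. A defined medium would slow growth and alter the cells' physiology without a clear benefit.

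Next, consider whether the inducer could run out. Caulobacter can break down vanillate using the vanAB genes, and whether this strain still can depends on how the copy was inserted. However, 0.5 mM is the usual working concentration for this promoter in PYE, and each plate and small starter brings a fresh supply. Changing the medium would not remove that pathway anyway. Vanillate carried forward from the starter could delay depletion, but the separate washing procedure deals with that.

Finally, 200 batches may sound like plenty of time for the strain to evolve. Each batch starts again from the verified frozen stock, however, so changes cannot build up from one to the next. PYE also supports reliable colony growth at 30°C, and a medium your kitchen makes routinely is likely to be made consistently.

Specify PYE with 0.5 mM vanillate throughout, as agar for the streaks and patches and as broth for the 5 ml starters at 30°C. I am confident that this standard choice suits the workflow you describe.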